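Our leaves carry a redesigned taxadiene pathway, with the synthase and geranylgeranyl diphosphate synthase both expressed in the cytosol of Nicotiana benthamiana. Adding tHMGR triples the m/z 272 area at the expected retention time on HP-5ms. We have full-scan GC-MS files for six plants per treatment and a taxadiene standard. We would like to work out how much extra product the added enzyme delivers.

Signals from overlapping compounds add, so the measured increase equals the change in taxadiene signal plus the change in anything beneath it. A cytosolic synthase might benefit, but tHMGR also raises a nearly coeluting native compound sharing m/z 272, 257, 122 and 107. One area cannot determine both changes. Expressing tHMGR without taxadiene synthase reveals the native compound alone, and its extra ions, 218, 203, 175 and 147, locate it in the combined samples. If it is there, separate the peaks chromatographically and compare taxadiene alone. Until then, the gain is unknown.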